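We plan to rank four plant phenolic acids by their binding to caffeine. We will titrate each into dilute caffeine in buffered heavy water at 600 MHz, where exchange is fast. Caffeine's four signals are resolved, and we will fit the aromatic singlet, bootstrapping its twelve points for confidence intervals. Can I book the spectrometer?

Your intervals will come from just one of several possible readouts. Resampling measures scatter within that readout and misses disagreement with the others. Similarly, a bacterial gene's expression can rise with growth rate in one dataset and fall in another, possibly through noise or real regulation.

Each caffeine signal is effectively a dataset. In amino acid–nucleotide titrations, changing protons can reverse a ranking, so I suspect yours could look firmer than it is.

Book it, but fit all four signals separately as a diagnostic. If they agree, or the extreme values come from small or nearly linear shifts, rank by one shared Kd and show the spread. If large, saturating shifts conflict, report them separately. Then drop each signal in turn and claim only the orders that survive. Confirm important ones by another technique, since pooling may not suit your system.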